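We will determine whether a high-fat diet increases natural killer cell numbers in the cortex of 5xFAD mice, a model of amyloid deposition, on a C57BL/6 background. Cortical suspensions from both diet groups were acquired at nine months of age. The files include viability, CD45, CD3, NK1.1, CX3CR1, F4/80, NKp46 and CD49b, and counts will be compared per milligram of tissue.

We will first set aside CX3CR1+ microglia and macrophages and remaining F4/80+ cells, then count CD45-high CD3−NK1.1+NKp46+CD49b+ events. A simple CD45+CD3−NK1.1+ gate could grow without any added lymphoid cells: in symptomatic SOD1-G93A cord, microglia and CD45-high macrophages can bear NK1.1, with microglial Klrb1c induction indicating real expression that blocking cannot remove. Reports are inconsistent, and amyloid disease may differ. We will therefore check NK1.1 in each myeloid compartment against its own background, and claim a dietary effect on NK cells only if it persists after their exclusion from the gate.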